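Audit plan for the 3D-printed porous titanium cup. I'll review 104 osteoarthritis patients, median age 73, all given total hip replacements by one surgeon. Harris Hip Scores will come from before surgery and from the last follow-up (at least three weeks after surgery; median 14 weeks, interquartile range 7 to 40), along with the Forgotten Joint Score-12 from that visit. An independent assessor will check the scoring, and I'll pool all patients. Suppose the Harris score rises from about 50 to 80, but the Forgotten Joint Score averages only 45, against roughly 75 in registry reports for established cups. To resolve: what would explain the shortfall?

Before blaming the cup, I need to ask when the registry patients answered. Such figures usually come from a year or more after surgery, whereas half of mine were seen by 14 weeks, a quarter by seven and three-quarters by 40. Forgetting a hip is a late achievement, because scar tenderness, weakness and conscious caution outlast the arthritic pain. As a rough estimate, scores of 30 to 55 are ordinary in the first few months, rising to 70 or so by a year. Timing would need to account for 30 points, and it could plausibly supply most or all of them. Later decline from wear or loosening hardly applies this early.

The Harris improvement does not remove that problem. It compares patients with themselves and mainly rewards pain relief and basic function, which return quickly. A score of 80 itself suggests incomplete recovery. The Forgotten Joint Score is being compared with other people at a later stage, so the timing error does not cancel, and independent checking of the scoring cannot correct it.

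I also wonder about who was seen when. Using the last visit may enrich my late group with troubled hips if satisfied patients were discharged. That, along with age and comorbidity, could shift the mean by several points, but is unlikely to produce 30.

My likeliest explanation is therefore that I measured hips still recovering and compared them with recovered ones. The 45 shows neither that the cup is inferior nor that it is equivalent. I would plot scores against time since surgery, expecting a rise, and compare them only with benchmarks from matching intervals, treating the roughly 26 patients beyond 40 weeks cautiously. Then I would collect the score from all 104 at a fixed 12 months or later. Only a shortfall persisting at matched follow-up would point me towards the implant, technique or case mix.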